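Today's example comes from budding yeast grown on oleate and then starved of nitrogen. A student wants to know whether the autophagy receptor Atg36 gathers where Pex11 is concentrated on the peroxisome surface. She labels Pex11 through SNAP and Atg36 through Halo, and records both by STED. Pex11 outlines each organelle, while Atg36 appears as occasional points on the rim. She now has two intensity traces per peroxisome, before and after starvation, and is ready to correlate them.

A quick calculation would probably give a low coefficient, and she might wrongly declare the proteins unrelated. If starvation increased the amount of receptor, she might also mistake a better signal for recruitment to Pex11.

Think about what those points are. Only some receptors have bound dye, and each tiny STED spot collects few molecules and few photons. She can see where Atg36 lives, but its trace mostly records luck. The observed r is approximately the true r times √(q1 × q2), where q is the fraction of each trace's variance that is real. If the fractions were 0.9 and 0.1, she would keep under a third of the correlation.

The decisive change is to reassign the labels. Pex11 defines the membrane, so it gets Halo, usually the denser label, with silicon rhodamine and STED. Atg36 gets GFP and confocal imaging, which pools more molecules per spot. She records GFP before or interleaved with STED and checks registration.

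Next, she pilots the condition with the least receptor. This matters because the preference for GFP rests on how the signals look, and the bias has not been measured. Her Atg36-Halo strain can confirm location. It would justify dual STED correlation only if both profiles were well labelled and reproducible. Remember that repeat frames expose photon noise, while an unlabelled molecule is missing every time.

She then traces each Pex11 contour, samples both channels along it, and calculates Pearson's r. She reports the distribution beside receptor intensity and compares it with circularly shifted traces. She also compares mean GFP on exposed membrane and at contacts, since one coefficient hides redistribution and unresolved neighbouring membranes can inflate it.

Finally, she matches growth time and organelle size. Her answer applies at about 250 nm resolution, and values near zero from smaller or faint peroxisomes do not demonstrate independence.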